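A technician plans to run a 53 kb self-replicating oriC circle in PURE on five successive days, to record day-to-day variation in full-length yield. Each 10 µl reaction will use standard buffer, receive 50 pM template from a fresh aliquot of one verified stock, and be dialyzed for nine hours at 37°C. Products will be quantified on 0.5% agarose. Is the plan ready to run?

Repeated copying in an undivided pool calls to mind takeover by faster variants. For that to build up, variants formed in one reaction must be passed to the next, where their advantage compounds. When these large circles are serially transferred, smaller ones, probably products of breakage and religation, become visible after about two rounds. Crowding with 8% dextran suppresses them over a short series.

Here, however, all five reactions are first rounds. Each begins from the same stock, so nothing made on Monday can reach Tuesday. Any loss within a single incubation is part of the yield being measured.

The plan can run as written, without dextran or droplets. Quantify each supercoiled band against a dilution series, divide by the input, and report the mean and spread.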